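# Load collecting ducts by micropuncture, and expect an active calcium baseline

In living mouse kidneys, injecting Rhod-2 AM under the capsule leaves collecting ducts almost unlabelled, even with the transport inhibitor sulfinpyrazone. Use tubular/interstitial micropuncture, which loads ducts unevenly but well enough to image. Some loaded cells show spontaneous, roughly threefold fluorescence peaks that you could mistake for a drug response.

Subcapsular dye probably fails to reach the duct cells. The routes are not a like-for-like comparison, however: micropuncture replaces a bolus with a slow infusion, so longer or greater dye exposure could explain its advantage.

The peaks disappear with the purinergic blocker suramin. Natural fluctuations in tubular flow are their likely trigger.

1. Exteriorise and stabilise the kidney of an anaesthetised mouse.
2. Dissolve Rhod-2 AM in DMSO, dilute to 10 µM, and fill a pipette with a tip of about 2 µm.
3. Choose a superficial tubule under a stereomicroscope. Puncture it or the adjacent interstitium, and infuse at 5–10 nl/min for 15–20 minutes.
4. Identify collecting ducts by their mixed, bulging cells downstream of a Y-shaped junction. Confirm that their own cells are labelled and that flow persists. If labelling is faint, first try waiting about 30 minutes for de-esterification before raising the dose.
5. Record brightly labelled cells using 860 nm excitation, with a baseline as long as the response window. Measure over the nucleus and calculate background-subtracted F/F₀, taking F₀ between peaks.
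6. Compare peak size and frequency against vehicle controls, treating mice as replicates. Track luminal diameter as a rough flow indicator, because increased flow raises calcium in isolated ducts and a drug could act indirectly.
7. Finish with a positive control, such as local ATP, before calling a cell unresponsive. Poorly loaded cells may also give flat traces, so the responding fraction is unreliable.

This holds for short multiphoton recordings in C57BL6-background mice under ketamine/xylazine; connexin 30 knockouts lack the peaks. Subcapsular injection remains an established route for proximal tubules, and isolated perfused ducts load well with Fluo-4/Fura Red without micropuncture.

If you use another species or dye, check duct labelling and record through a vehicle injection before relying on this method. If you need long recordings or want to follow signals between cells, check that labelling lasts and covers neighbouring cells, and try a genetically encoded indicator first if it does not.

By default, load by micropuncture at 10 µM and judge every drug response against both baseline activity and vehicle.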